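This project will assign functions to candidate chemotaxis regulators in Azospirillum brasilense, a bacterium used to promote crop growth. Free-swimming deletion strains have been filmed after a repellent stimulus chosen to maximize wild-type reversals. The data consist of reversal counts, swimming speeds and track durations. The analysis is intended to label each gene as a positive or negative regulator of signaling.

Labeling every rarely reversing strain as lacking an activator could misclassify inhibitors, since losing a brake under strong stimulation may shut switching down. This happens in Myxococcus, probably through excess signal, but is only a possibility here.

We will therefore measure reversals per tracked minute from zero stimulus through the wild-type plateau, including a kinase null and imposing no saturating fit. Strains that start above wild type and fall below it will be retested at high stimulus with the pathway genetically weakened. Rescue will support a negative regulator. Consistently low rates without rescue will support a positive one.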